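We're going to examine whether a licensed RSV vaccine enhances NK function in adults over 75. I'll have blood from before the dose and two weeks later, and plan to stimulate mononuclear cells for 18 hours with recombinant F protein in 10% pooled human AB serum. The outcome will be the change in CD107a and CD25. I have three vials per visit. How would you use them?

Spend one vial per visit from several donors on a pilot, and keep everyone's plasma. Most adults have RSV antibodies, so your pool probably contains them. With influenza antigen, serum IgG supports both your markers before vaccination, and fixed-serum comparisons can miss a vaccine effect. Labs differ in what they find, and the pattern needs checking for RSV.

Deplete a portion of serum with protein G and verify removal by anti-F ELISA. Run both visits in intact and depleted serum, with and without F protein. Add IFN-γ to the panel and record cytomegalovirus status.

If depletion cuts CD107a and CD25 but leaves IFN-γ alone, try IFN-γ in intact serum as your cellular endpoint, grouped by that status. Should IFN-γ also change, keep all visit comparisons within one medium. Should nothing drop, redo the ELISA.

Also test each donor's two plasmas on baseline cells, reading CD107a at six hours, and adjust timing and antigen form if they match. Then assign one vial per visit to the cellular comparison and another baseline vial to the plasma comparison.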